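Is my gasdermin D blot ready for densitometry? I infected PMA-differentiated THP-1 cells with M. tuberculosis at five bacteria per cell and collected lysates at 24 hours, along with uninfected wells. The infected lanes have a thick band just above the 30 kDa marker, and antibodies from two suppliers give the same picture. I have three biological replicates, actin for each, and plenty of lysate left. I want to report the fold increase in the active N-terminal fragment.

First rerun your samples beside a lysate known to contain the pore-forming fragment, and measure only the band that lines up with it. Make that lysate by giving differentiated THP-1 cells four hours of 100 ng/mL LPS followed by 30 minutes of 20 µM nigericin.

Your thick band may be two. This infection can produce a doublet at 30–32 kDa, with only one member matching the canonical fragment. Both can react with different antibodies, so your agreement supports only their origin from gasdermin D. If the upper band is the match, boxing both inflates its signal by a factor of 1 + lower/upper.

Load 20 µg per lane on a 12% Bis-Tris gel, run it long, and keep the exposure short. Expect the upper band to match, but check, since the evidence is thin. Divide the matching band by actin, then by the same ratio for uninfected cells. If their signal is at background, give band/actin alone. List any second band as unassigned, and call your result cleavage, because a blot cannot establish pyroptosis.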